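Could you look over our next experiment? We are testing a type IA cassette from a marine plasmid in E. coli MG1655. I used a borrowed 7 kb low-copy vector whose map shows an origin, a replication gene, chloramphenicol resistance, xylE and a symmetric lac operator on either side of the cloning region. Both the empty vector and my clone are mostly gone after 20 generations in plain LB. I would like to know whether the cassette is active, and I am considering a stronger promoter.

Your map has two lac operators but no lacIq. MG1655 makes only a little LacI, so those sites may be unoccupied too often to contain ParB as it spreads from parS. It could then silence backbone genes and offset any gain from partition. A stronger promoter might worsen that.

Keep the native promoter and add lacIq to the backbone first. For an active cassette, that change alone can turn heavy loss into retention by a majority of cells. Check that the whole operon and parS lie between the operators, with the origin, replication gene, marker and xylE outside. Avoid IPTG and lactose.

Add lacIq to the empty vector as well, and run both new plasmids alongside your existing pair. Sample three independent unselected cultures at 0, 20 and 40 generations. Score the fraction of XylE-positive colonies on nonselective plates, confirm it by replica plating, and compare copy numbers by qPCR.

A cassette benefit confined to the lacIq pair would suggest masked partition activity. Rescue is not guaranteed, since the supporting evidence is limited and blocked spreading remains an inference.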